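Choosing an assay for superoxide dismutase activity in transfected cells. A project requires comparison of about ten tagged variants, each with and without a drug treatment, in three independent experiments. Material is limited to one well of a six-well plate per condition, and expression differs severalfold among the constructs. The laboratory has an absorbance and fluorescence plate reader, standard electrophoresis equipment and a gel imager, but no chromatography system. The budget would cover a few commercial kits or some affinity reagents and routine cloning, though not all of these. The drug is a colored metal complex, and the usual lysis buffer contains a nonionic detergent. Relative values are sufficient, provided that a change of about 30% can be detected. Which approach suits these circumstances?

I would buy anti-tag beads and assay the captured enzyme with a homemade WST-1/xanthine oxidase reaction. Washing removes detergent, most endogenous SOD and the drug, which could absorb light or mimic SOD.

Capture each lysate on about 10 µL of slurry and wash three times, finishing without detergent. Assay dilutions in duplicate at 450 nm against a wild-type curve, normalizing to captured protein by tag fluorescence or immunoblot. Include untransfected cells with and without drug, plus an inactive variant to reveal copurifying endogenous subunits.

First confirm that you can distinguish 100% from 70% wild-type input, and always process treated and untreated pairs together.

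If capture is poor, native gels stained with NBT/riboflavin are a cheap fallback, although a 30% change is near their limit. For gels of human SOD1 in mouse cells, choose tdTomato over EGFP, since the EGFP fusion can run too close to mouse SOD1 to quantify. Check separation against an untransfected lane.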